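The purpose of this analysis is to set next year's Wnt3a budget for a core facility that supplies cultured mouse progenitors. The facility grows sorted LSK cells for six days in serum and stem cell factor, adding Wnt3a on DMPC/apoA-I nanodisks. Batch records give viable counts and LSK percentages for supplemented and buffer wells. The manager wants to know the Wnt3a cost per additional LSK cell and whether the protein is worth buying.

Most analysts would divide Wnt3a spending by the gain over buffer, which could make the protein look too economical. Unloaded disks can themselves raise total and LSK yields without detectable β-catenin stabilization, although HDL suppresses progenitors in fat-fed mice and LDL-stimulated cultures. That effect is not widely confirmed, so upcoming batches will include empty disks matched for composition, dose and feeding. LSK yield will equal viable count times LSK fraction. Within each batch, we will divide Wnt3a cost by loaded-disk yield minus empty-disk yield. Without a reliably positive difference, yield will not justify the purchase.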